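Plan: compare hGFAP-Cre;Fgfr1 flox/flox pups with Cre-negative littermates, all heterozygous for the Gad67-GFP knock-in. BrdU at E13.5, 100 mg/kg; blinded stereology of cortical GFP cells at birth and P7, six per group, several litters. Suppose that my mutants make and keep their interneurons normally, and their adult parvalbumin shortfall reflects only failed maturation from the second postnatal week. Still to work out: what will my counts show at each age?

Stereology is best established in mature tissue, with clear boundaries and a marker that stays detectable in every cell of interest. Neonatal cortex meets these conditions less neatly, so each needs checking.

The first concern is that GFP reports Gad67 promoter activity, so poorly maturing cells might be dim and go uncounted. However, the reporter is already expressed in migrating embryonic interneurons, well before parvalbumin appears, and mutant cells would have to fall below detection to be lost. A defect beginning in the second week comes too late to do that. Loss of one Gad67 copy and the BrdU exposure are shared by both groups.

The second concern is the reference space. Interneurons are still migrating at birth, and Fgfr1 loss can disturb midline anatomy. A volume difference could shift density, but fractionator totals within consistent cortical boundaries are insensitive to it.

The counts should therefore show no genotype difference at birth or at P7, in either total GFP cells or the E13.5 BrdU-labelled subset. Totals may change between ages through migration and early cell death, and density should fall as the cortex grows, but the genotypes should move together. The parvalbumin shortfall would emerge only later.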